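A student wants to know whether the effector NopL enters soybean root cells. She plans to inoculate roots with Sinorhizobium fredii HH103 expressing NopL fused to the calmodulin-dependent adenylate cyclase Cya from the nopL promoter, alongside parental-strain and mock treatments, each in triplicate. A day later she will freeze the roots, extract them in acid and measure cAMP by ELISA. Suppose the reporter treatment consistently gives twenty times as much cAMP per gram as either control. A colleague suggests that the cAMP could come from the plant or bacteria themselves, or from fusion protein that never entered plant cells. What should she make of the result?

If this result turned out to be wrong despite clean controls, where would I look? I can set aside ordinary plant or bacterial cAMP, because the mock measures the root's baseline and the parental strain adds both bacterial cAMP and any plant response to inoculation. The reporter strain would need to raise those sources twentyfold, and I see no plausible reason for that.

What the controls cannot see is activity from the fusion outside plant cells, since neither contains Cya. Could it work inside the rhizobia? Cya is stimulated roughly a thousandfold by calmodulin, which bacteria lack, and the bacteria on a root after one day make up a tiny fraction of its mass. Their basal activity is very unlikely to supply such a rise. Protein secreted onto the root surface might meet a little extracellular calmodulin, but it also needs ATP, which is roughly millimolar in the cytosol and orders of magnitude scarcer outside. That route should contribute little.

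The remaining blind spot is extraction, when broken bacteria could release the fusion into plant calmodulin and ATP. This might matter if the tissue sat in a neutral homogenate. Here, freezing halts the reaction and acid inactivates the enzyme, so there is essentially no opportunity for it, provided the tissue goes into the acid still frozen.

I would therefore read the twentyfold increase as good evidence that NopL-Cya enters soybean root cells and reaches their cytosol. The colleague's alternatives are unlikely to explain it. Expressing the same fusion in a type III secretion mutant would further establish the route of entry, and I would expect background cAMP there, but her conclusion about entry stands on the present result.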